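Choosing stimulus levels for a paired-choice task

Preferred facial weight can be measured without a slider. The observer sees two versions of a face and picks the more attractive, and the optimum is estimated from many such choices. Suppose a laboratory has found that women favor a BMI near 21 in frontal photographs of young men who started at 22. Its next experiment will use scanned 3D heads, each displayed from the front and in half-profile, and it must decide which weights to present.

Center the levels on data from the display format you will use, even if other observers supplied them. With only photographic data, add about 1.4 BMI units for two-view 3D, giving roughly 22.4 here. Reusing 21 risks placing most levels below the peak, because the apparent preference for slimming can vanish in 3D. Changing the raters or the faces behind the transform matters far less. This correction rests on slider judgments of a few young white men's faces, so check it by piloting both formats on the same observers.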